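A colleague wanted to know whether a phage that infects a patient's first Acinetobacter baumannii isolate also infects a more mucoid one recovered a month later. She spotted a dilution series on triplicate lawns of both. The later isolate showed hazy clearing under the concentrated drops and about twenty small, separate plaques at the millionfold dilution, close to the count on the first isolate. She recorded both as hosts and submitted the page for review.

Discrete plaques form only when a phage completes repeated cycles of infection in the lawn. Doubt arises when an A. baumannii lawn shows nothing, or clearing alone, and such pairs need broth passage followed by titration on a strain that gives plaques. Here the hazy spots resolved into individual plaques on dilution, in numbers similar to those on the earlier isolate. Replication is already demonstrated, whatever the colonies look like, so no passaging is needed. Her entry is correct, and I have signed it off.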